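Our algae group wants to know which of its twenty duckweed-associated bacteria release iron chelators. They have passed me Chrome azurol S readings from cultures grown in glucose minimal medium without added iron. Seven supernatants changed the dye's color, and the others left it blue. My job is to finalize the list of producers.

I cannot call those thirteen negative yet. Siderophore output depends on what cells are fed, and a bacterium that looks inactive on glucose may produce strongly on succinate. Others behave the opposite way, so neither substrate is safe alone. I will grow all twenty on each in parallel, adding a separate benzoate series if practical, and read every supernatant against its own medium blank. Production on any substrate earns a place on the list. I do not know which food suits these particular bacteria, so the cultures will have to tell me.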